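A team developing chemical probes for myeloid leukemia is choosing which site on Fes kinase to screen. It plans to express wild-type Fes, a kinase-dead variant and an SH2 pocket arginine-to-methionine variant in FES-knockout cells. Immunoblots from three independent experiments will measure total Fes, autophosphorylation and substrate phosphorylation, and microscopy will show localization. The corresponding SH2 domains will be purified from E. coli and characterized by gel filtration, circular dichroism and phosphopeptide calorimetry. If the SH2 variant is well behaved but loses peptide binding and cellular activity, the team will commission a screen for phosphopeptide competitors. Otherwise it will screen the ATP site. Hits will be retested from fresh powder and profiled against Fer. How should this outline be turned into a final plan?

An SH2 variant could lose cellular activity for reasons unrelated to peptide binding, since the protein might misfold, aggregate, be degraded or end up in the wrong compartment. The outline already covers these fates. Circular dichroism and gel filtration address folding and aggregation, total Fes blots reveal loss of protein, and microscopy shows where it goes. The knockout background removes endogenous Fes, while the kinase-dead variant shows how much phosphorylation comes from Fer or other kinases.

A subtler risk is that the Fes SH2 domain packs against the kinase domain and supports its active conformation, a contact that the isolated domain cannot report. Would any planned result differ if the substitution also disturbed that contact? Removing a partly buried charge can shift neighboring residues without unfolding a domain. Such a variant could look well behaved, fail to bind peptide and be inactive for a reason that no competitor would reproduce. This is only a possibility, but the whole screen rests on excluding it, and the contact surface itself can be examined residue by residue.

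The team should keep its experiments and add assigned, ligand-free HSQC spectra of nitrogen-15-labeled wild-type and variant domains under identical conditions, mapping the differences onto a model of active Fes. Changes confined to the pocket would support the original decision rule. Shifted or missing peaks on the kinase-facing surface would leave the cellular result ambiguous, though they would not prove a weakened contact. In that event, the competitor screen should proceed only if phosphopeptide titration shows that ligand binding regulates purified wild-type Fes. Otherwise the team should screen the ATP site.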